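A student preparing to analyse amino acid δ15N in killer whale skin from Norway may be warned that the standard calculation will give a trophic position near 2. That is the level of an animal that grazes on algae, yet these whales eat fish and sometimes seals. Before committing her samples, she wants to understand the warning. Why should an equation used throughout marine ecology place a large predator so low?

The standard equation assumes that the δ15N gap between glutamic acid and phenylalanine starts at 3.4‰ in algae and grows by 7.6‰ per trophic step. For these whales it probably grows by less, partly because phenylalanine itself becomes enriched.

Plausible values come from a proline equation: trophic position = 1 + (Pro − Phe − 3.1)/4.5. It replaces an amino acid and both constants at once, so the credit belongs to the combination. Proline may respond less to diet quality, or the constants may simply suit this species and tissue.

Its record varies among laboratories. It can order species wrongly and, in killer whale teeth, rank mammal-eaters beneath fish-eaters. Nor is threonine a reliable substitute, since it does not follow diet in the Norwegian whales' skin. Where trophic position overlooks modest feeding differences, the first thing to try is clustering profiles of many amino acids, verified against known diets.

The student should therefore begin with two groups whose contrasting diets are known, expecting each to lie one level above its diet-weighted prey average. If the proline equation reproduces their levels and order, she should use it, comparing only skin from that population.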